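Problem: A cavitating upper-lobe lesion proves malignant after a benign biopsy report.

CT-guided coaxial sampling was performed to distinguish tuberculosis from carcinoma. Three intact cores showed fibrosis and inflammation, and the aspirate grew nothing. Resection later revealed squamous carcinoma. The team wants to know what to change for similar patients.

Intact cores can still miss tumor, and aspirate sent only for culture is never examined for it. After coring a stable patient, attach a 10 mL syringe to the existing introducer and aspirate before withdrawal. Keep microbiology's portion unfixed and put the rest in formalin for a cell block every time. Treat malignancy in either specimen as positive. Blocks detect fewer cancers than cores, but different ones, so misses may fall by about half. Evidence is limited, so track how many confirmed cancers only your blocks detect.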